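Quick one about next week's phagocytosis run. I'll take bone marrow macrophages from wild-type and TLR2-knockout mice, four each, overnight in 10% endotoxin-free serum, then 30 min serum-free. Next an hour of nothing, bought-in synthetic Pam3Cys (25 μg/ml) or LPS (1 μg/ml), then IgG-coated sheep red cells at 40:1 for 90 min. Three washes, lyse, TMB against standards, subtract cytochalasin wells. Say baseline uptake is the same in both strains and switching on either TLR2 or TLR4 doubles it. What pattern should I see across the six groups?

Let's follow what the cells meet. Endotoxin-free serum keeps them from being stimulated overnight. Removing it takes away LPS-binding protein, but macrophages have their own CD14, and 1 µg/ml LPS is ample to activate TLR4 anyway. Any lipoprotein in the LPS could also engage TLR2, but the knockout still has TLR4 to give us the doubling.

Could the Pam3Cys carry LPS and stimulate the knockout? At 25 µg/ml, we would need roughly one part in ten thousand by mass to reach a few ng/ml, and that would act poorly without serum. This is a real worry with bacterial extracts, but unlikely with a synthetic product. Assuming we have the usual soluble Pam3CSK4 form, it is also a cationic lipid, so it might make red cells somewhat stickier. That would mainly add surface binding, which brings us to the readout.

TMB detects haemoglobin's peroxidase-like activity, whether the red cell was swallowed or merely attached, and three washes won't remove every IgG-bound cell. Cytochalasin blocks engulfment while leaving Fc receptor binding largely intact, so subtracting wells matched for strain and stimulus removes most of that signal, along with the macrophages' own small peroxidase background. The correction is imperfect, but attachment would have to differ greatly between paired wells to hide or mimic a doubling. Making the standards in the same lysis buffer covers detergent effects on the colour, and 40:1 leaves plenty of targets.

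So, setting untreated wild type to 1, we should see about 1 untreated, 2 with Pam3Cys and 2 with LPS in wild-type cells. In the knockout, we should see about 1 untreated, 1 with Pam3Cys and 2 with LPS. Only the Pam3Cys response disappears, and the preserved LPS response shows that the knockout cells can still increase their uptake.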